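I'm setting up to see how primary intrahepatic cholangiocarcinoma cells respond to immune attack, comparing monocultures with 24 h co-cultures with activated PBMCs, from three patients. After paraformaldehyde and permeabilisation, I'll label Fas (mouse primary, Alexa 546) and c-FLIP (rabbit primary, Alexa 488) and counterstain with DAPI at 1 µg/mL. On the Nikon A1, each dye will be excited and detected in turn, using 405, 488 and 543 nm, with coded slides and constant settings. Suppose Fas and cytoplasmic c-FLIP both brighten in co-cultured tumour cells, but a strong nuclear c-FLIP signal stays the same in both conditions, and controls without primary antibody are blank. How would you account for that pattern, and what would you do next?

I'd read this as tumour cells responding to immune attack by raising both the death receptor and its inhibitor, while keeping a separate, steady nuclear pool of c-FLIP. Next I'd test whether the extra c-FLIP protects them.

Activated PBMCs release interferon-γ and TNF, which can increase Fas, and TNF signalling through NF-κB induces c-FLIP. Twenty-four hours is ample for both. The cytoplasm is where c-FLIP would be needed to restrain caspase-8 activation at Fas, so that rise makes sense. Preferential survival of cells already rich in c-FLIP could contribute too. The long isoform can enter the nucleus, and that pool need not follow the cytoplasmic one.

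A bright, unchanging nuclear signal does make me ask whether I'm seeing DAPI in the green channel. For that, though, DAPI would have to be excited while green is being collected. You're scanning sequentially, and 488 nm barely excites it. Your no-primary controls, counterstained the same way, would also have green nuclei, and they're blank. So bleed-through doesn't explain it. Likewise, 543 nm barely excites Alexa 488, so c-FLIP isn't producing the Fas increase.

For the follow-up, I'd knock down c-FLIP in the tumour cells and repeat the co-culture alongside control siRNA, measuring tumour-cell death and caspase-8 cleavage, with and without a FasL-blocking antibody. More killing after knockdown, reversed by FasL blockade, would show that c-FLIP is holding back Fas-mediated attack. Blotting nuclear and cytoplasmic fractions from those cells would identify the isoforms in each pool, and flow cytometry on unpermeabilised cells would show how much extra Fas reaches the surface. Finally, I'd try a transwell culture with interferon-γ or TNF neutralisation to see whether soluble cytokines drive the increases, analysing each patient's cells as a matched pair.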